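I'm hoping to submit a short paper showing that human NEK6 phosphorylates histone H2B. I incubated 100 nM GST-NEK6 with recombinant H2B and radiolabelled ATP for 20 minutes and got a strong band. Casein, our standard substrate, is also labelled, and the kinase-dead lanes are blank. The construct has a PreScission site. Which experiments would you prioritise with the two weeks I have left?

Spend them on testing NEK6 without GST. A fusion preparation can have a wider substrate range than the kinase it contains. Casein shows only that your enzyme works, and an inactivating mutation eliminates tag-enabled labelling along with genuine labelling.

Treat half of one batch with PreScission and take the other half through the same handling without protease. Remove the released GST and protease, then check on a stained gel that NEK6 is cleaved and intact. Prepare His-tagged NEK6 as well.

Titrate all three on H2B and casein together, matching molarity, incubation time and exposure. Within the linear range, subtract background and calculate H2B signal divided by casein signal for each enzyme.

Similar ratios, together with your blank mutant lanes, justify reporting direct phosphorylation in vitro at that relative efficiency. If cleavage removes H2B labelling but spares casein labelling, the finding depends on the tagged preparation, and the paper's claim must change. If both are lost, suspect damaged enzyme and repeat the purification. Whether NEK6 modifies H2B in cells will remain a separate question.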